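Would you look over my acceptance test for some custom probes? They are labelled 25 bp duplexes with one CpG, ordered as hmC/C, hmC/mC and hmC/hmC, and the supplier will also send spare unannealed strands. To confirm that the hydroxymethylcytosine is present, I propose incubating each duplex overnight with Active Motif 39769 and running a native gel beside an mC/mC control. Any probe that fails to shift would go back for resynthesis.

You would end up returning a good hmC/C probe. This antibody barely shifts short duplexes in which hmC faces unmodified C, even at 1:100, while it does shift hmC/mC and hmC/hmC. An unshifted mC/mC lane says nothing about that blind spot.

Testing for hmC regardless of its partner requires fully denatured DNA, and your spare strands already provide the equivalent. Spot equal amounts of each separately on nylon, include an mC strand and a known hmC strand as controls, and probe the membrane. Accept the probes whose hmC strands stain clearly above the mC control.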